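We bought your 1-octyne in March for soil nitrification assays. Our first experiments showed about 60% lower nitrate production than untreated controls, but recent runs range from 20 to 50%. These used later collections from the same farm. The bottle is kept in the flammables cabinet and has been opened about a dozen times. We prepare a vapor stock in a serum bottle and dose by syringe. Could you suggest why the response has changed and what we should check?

The likeliest explanation is that the soil has changed between collections. Octyne inhibits bacterial ammonia oxidizers while largely sparing archaea, so percentage inhibition follows their relative activity, and 20 to 60% is plausible for one farm.

These are the causes I would consider, in order:

1. The bacterial share has fallen. It tends to peak after fertilization and decline as ammonium runs down and soils warm. Standardize storage time, moisture and temperature, and supply the same ammonium in every run, typically 1 mM in slurries.
2. The delivered dose varies. Worn septa, leaking syringes, incomplete evaporation and sorption to rubber all reduce it. Make a fresh vapor stock each day with a new septum, shake it with glass beads, and overpressurize it enough to cover all withdrawals. Use a gastight syringe and aim for about 4 µM in solution.
3. The reagent has deteriorated. This is least likely after a dozen openings if the cap was tight, and evaporation of a neat liquid does not lower its concentration. Yellowing or residue would justify a GC purity check or replacement.

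To separate these quickly, run one homogenized soil in triplicate with no inhibitor, your usual dose from a fresh stock, twice that dose, and acetylene at about 0.02% of the headspace. Measure nitrite plus nitrate at the start and after 24 and 48 hours.

If both octyne doses agree and acetylene stops production, the remaining activity is probably archaeal and your results reflect the soil. If doubling gives clearly more inhibition, suspect underdosing. If it remains unclear, compare your bottle with a new one, or test it on a Nitrosomonas culture, which should be inhibited essentially completely. Stored March soil is a weaker reference because its activity changes in storage.

Before running anything, replot your existing data as absolute rates. A steady resistant rate with a shrinking control rate points strongly to declining bacterial activity. Should a new bottle outperform yours, send us the lot number and the comparison.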